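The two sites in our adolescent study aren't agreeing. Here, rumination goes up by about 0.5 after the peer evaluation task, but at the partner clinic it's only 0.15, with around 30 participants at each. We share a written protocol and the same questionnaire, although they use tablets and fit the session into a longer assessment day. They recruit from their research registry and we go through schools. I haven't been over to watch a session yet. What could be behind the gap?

My best bet is the long assessment day, though with 30 per site the gap could be chance, so check the site difference's confidence interval first.

1. Earlier assessments may raise baseline rumination or tire participants, and a baseline taken long before the task can hide a rise. Compare raw baselines and their timing, and run the task first or after a 20-minute rest.
2. The evaluation may be less convincing, or recovery filled with distractions. Compare stress and suspicion ratings, then standardise delivery and timing.
3. Registry volunteers may be more symptomatic or used to deception. Compare age, symptoms and previous participation, and align eligibility. Repeating a similar task might blunt rumination despite normal stress ratings, though this is uncertain in adolescents, so check first-timers separately.
4. Tablets may alter anchors, defaults or scoring. Enter identical answers in both formats and correct any mismatch.

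Watch a session at each site with a stopwatch before changing anything. If nothing differs, carry on and include site in your model.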